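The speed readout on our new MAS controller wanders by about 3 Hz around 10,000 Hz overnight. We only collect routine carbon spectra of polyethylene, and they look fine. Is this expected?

Yes, that's normal. A wander of 3 Hz at 10,000 Hz is 0.03%, and MAS controllers typically regulate to within a few hertz. Small changes in room temperature and supply pressure overnight are enough to account for it.

It won't affect your polyethylene spectra. The isotropic peak positions don't depend directly on spinning speed, and the change in frictional heating over 3 Hz is negligible. A first-order spinning sideband moves by just 3 Hz, well within your linewidths, and polyethylene's sidebands are very weak at that speed anyway. Tighter control mainly matters for long rotor-synchronised experiments such as REDOR.

You would only need to look into it if the behaviour changed:

- If swings grow to tens of hertz with just one rotor, check its drive cap, packing and timing mark.
- If similar swings appear with every rotor, check whether the supply pressure dips as the compressor cycles.

Note the 3 Hz in the logbook as the baseline for the new controller, and carry on with your usual settings.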